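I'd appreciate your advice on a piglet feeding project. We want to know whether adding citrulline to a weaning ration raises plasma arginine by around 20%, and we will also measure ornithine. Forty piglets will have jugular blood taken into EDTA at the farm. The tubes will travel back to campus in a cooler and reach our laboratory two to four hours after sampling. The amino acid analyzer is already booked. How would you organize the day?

Separate the plasma at the farm, spinning each tube straight after the draw. Have one person bleed while another runs a portable centrifuge, pipettes off the plasma, and freezes it on dry ice. Write down the bleeding and freezing times, move the vials to −80°C on campus, and arrange for protein removal as soon as they thaw.

A cooler may not preserve what you want to measure. Mouse blood can lose most of its plasma arginine within about two hours on ice while ornithine climbs, most likely through arginase. Support for this is still thin, and pig blood may behave differently, but even a much smaller loss could obscure a 20% feeding effect.

Should spinning the full set on site prove impractical, make a preliminary visit. Take blood from several piglets on each ration, process half of each sample there, and give the remainder four hours in the cooler. Transport whole blood on the main day only if the paired results differ by much less than the increase you are looking for.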